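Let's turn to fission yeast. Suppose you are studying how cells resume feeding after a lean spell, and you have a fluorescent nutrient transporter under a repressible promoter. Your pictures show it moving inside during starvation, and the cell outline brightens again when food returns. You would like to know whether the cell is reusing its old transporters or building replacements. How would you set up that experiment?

Most of you would add cycloheximide and, if the outline stayed dark, conclude that cells build replacements. But in budding yeast, that drug also stops old Fur4 permease from returning, even in a sorting mutant that recycles it well. Darkness could mean either thing.

So repress the promoter, allow synthesis to die away, starve, and refeed without the drug. Surface signal that returns now reports reuse. The Fur4 finding may not carry over to this organism, so refeed a second portion with cycloheximide. If return fails only there, you have also gained a tool for measuring internalization with recycling suppressed.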